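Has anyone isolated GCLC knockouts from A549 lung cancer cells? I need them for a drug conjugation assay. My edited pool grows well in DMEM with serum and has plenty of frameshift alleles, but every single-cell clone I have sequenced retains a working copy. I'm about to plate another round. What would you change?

Put 3 mM freshly dissolved reduced glutathione and 100 µM β-mercaptoethanol in the medium, from plating onward. Your nulls probably die once separated from wild-type neighbors. Use both, as glutathione alone buys several days' growth but very few colonies. Don't count on ferroptosis inhibitors, because the death, at least in pancreatic lines, is mainly apoptotic. Glutathione ethyl ester may not refill the cells, either. Labs report mixed outcomes, so withdraw the supplements from your clones and see whether Q-VD-OPh or vitamin E rescues, and whether lipid peroxides rise.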